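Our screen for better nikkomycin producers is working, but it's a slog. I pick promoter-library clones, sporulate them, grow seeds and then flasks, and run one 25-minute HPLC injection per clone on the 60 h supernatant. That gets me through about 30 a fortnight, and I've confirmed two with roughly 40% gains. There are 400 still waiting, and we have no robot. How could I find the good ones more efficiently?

I'd put an agar plug bioassay in front of the HPLC. Nikkomycin inhibits chitin synthase, so antifungal zones should let you discard most clones without growing a flask.

Patch clones onto equal volumes of production agar in 24-well plates, keeping a master plate. After four or five days, move 6 mm plugs onto a lawn of Paecilomyces variotii or a sensitive Candida albicans, and measure zones after 24 to 48 h. Use evenly poured, peptone-free assay agar, because peptides compete with nikkomycin for uptake. Include the parent and a confirmed winner on every plate.

First, run six replicates of the parent and both winners, since a 40% gain may add only a millimeter or two. If they separate, screen all 400 in duplicate and take the top 30 to 40 into flasks. That should take about six weeks rather than six months.

If they overlap, grow 2 to 3 mL cultures in 24-deep-well plates with glass beads, keeping a small seed stage for consistency, and bioassay diluted supernatants. You could also shorten the HPLC method, since nikkomycins usually elute early unless you use ion pairing.

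Confirm the finalists in triplicate flasks by HPLC, as a bigger zone could reflect another antifungal. Replacement promoters may start production later and sustain it longer, so 60 h could underrate a good clone. Compare the parent and a few clones at 60 and 96 h in your next batch, and sample later from then on if the ranking changes.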